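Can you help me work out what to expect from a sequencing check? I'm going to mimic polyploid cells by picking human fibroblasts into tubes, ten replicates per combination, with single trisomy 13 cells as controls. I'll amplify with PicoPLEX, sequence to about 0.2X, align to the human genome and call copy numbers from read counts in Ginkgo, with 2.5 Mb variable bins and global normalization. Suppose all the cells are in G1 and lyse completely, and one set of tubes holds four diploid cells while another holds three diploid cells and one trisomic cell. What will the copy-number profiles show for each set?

I'll start with what goes into each tube. Four diploid G1 cells supply eight copies of every autosome. Three diploid cells and one trisomic cell supply nine copies of chromosome 13 and eight of the others. Global normalization removes the absolute amount of DNA, so I only get ratios: 1 throughout the first set, and about 9/8, or 1.125, for chromosome 13 in the second.

Could amplification noise hide that? At 0.2X, each 2.5 Mb bin should hold thousands of reads, so PicoPLEX unevenness matters more than counting error. Chromosome 13 spans roughly 35 to 40 usable bins. If bin scatter is roughly 10 to 15%, its mean would be uncertain by about 2 to 3%, somewhat more with correlated bias. Chromosome-wide noise would have to approach 12% to obscure the shift, which seems unlikely in good libraries compared against the diploid tubes.

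I also wonder whether Ginkgo could recover the true eight-copy baseline. It chooses a scale that puts the profile near integers, but a flat profile carries no ploidy information, and one small shift over about 3% of the genome gives little reason to favor a high multiplier. An occasional odd fit is possible, but I expect a baseline of two.

So the four-diploid-cell tubes should look like ordinary diploid cells, flat at two copies across the autosomes. The mixed tubes should look the same except that chromosome 13 sits near 2.25 before rounding. That will usually be called as two, so both sets will generally appear euploid in the integer calls, while the single trisomic controls show three. To see the diluted gain, I would compare the unrounded chromosome 13 means between sets.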